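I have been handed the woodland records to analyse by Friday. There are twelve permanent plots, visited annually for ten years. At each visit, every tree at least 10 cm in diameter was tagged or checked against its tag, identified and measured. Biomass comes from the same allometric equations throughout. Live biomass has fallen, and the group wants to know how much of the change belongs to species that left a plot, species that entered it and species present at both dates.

My first question is whether a species could vanish from these records while still standing in the plot. That happens with net or suction samples, where scarce species are caught one year and missed the next. With such data I would split each catch randomly in two and use the partition between halves as the zero-year baseline.

Here, though, every qualifying tree is accounted for by its tag. This is a census, and a second visit on the same day would return the same species list. Halving it would manufacture absences that the fieldwork never produced. I can partition the full records directly.

First, I will reconcile tags and names, so that a corrected identification does not appear as one loss and one gain.

Second, I will sum live biomass by species, plot and year, and divide by plot area.

Third, I will compare each plot's first year with each later year. Loss is minus the earlier biomass of species present only at the earlier date. Gain is the later biomass of species present only at the later date. The persisting component is later minus earlier biomass, summed over shared species.

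Fourth, I will confirm that the three components add up to the total change in every comparison.

Fifth, I will average each component across plots and graph it against elapsed time. For intervals I will resample whole plots, since comparisons within a plot share trees. I will also try other starting years in case the first was unusual.

The write-up should mention that diameter readings and allometric equations still carry error, although that affects the masses far more than the species lists. It should also define a lost species as one with no living tree of at least 10 cm left in that plot, because saplings may remain.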